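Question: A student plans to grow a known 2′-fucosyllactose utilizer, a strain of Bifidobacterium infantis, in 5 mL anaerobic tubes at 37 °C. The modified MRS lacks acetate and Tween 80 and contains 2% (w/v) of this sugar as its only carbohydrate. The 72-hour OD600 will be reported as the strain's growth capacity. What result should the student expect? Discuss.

Model answer: The plan equates abundant input with maximal output, yet a process pushed past its optimum yields less. For example, bacteria strongly induced to make the fluorescent protein smURFP leave most of it without pigment, probably because pigment supply lags, whereas gentle induction fills most chains.

Here the push comes from sugar concentration. The student should expect clear growth that may nevertheless understate capacity.

Biomass can decline as 2′-fucosyllactose increases, with nearly half lost at 2%. The evidence is limited to one strain, and the cause is unknown, so acidification should not be assumed. The student should test about seven concentrations from 0.2 to 2%, including 0.4, 0.6 and 0.8%, in biological triplicate with a no-sugar control, then confirm the highest final OD and report it with its concentration.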